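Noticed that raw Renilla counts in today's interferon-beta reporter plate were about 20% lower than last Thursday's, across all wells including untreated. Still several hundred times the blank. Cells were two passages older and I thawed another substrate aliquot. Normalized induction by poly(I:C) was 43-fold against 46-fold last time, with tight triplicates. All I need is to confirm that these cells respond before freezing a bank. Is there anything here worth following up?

No, there is nothing to follow up. Induction of 43-fold against 46-fold, with tight triplicates, shows that the cells respond just as well as before. A uniform 20% shift in raw Renilla is ordinary variation between days, easily produced by a different substrate aliquot or slightly different cell numbers, and your signal remains far above the blank.

Go ahead and freeze the bank while the cells are growing well and still subconfluent. Record the passage number, poly(I:C) conditions and today's fold induction as a benchmark for the first vial you thaw.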